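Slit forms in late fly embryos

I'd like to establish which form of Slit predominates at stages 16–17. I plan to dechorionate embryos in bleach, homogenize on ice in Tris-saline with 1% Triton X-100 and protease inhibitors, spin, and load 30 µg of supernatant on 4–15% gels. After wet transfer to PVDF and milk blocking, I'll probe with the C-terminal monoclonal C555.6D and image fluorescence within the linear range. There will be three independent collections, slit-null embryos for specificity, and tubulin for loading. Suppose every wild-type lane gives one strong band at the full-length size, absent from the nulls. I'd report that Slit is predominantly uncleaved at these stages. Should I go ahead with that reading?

Cutting one Slit molecule gives an N-terminal piece of roughly 140 kDa and a C-terminal piece of roughly 55 to 60 kDa. Our antibody should see the intact protein and the small piece, with one epitope on each. The gradient gel covers both sizes, wet transfer should retain the fragment, and the nulls establish specificity. Proteolysis during homogenization would tend to create fragments, so it hardly explains a lone full-length band.

However, each band reflects both how fast a form is made and how long it lasts, and the two pieces need not last equally long. The N-terminal piece tends to stay associated with cells and matrix, whereas the C-terminal piece is more diffusible and could be cleared sooner.

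Let's try rough, purely illustrative numbers. Of every 100 molecules made per hour, suppose 80 are promptly cut. If intact Slit and the N-terminal piece each last three hours, we accumulate 60 and 240 copies. If the C-terminal piece lasts five minutes, we have only about seven. Our blot would show essentially one full-length band, although cleaved Slit outnumbers it four to one. Neither tubulin nor linear imaging would expose this, because the most abundant form lacks our epitope.

Extraction could also skew the balance. Cold Triton solubilizes membranes well but can leave matrix-bound proteins behind, so the supernatant may not contain the same share of each form.

I would hold back the claim that Slit is predominantly uncleaved and make two additions. We probe the same samples with an N-terminal antibody validated against the nulls, comparing intact Slit with the large fragment directly, and we run the SDS-solubilized pellet alongside. If full-length protein still dominates across both fractions, your reading is well supported. It may prove right, but I am quite sure the C-terminal blot alone risks missing substantial cleaved Slit, though results differ between labs, with some seeing the small piece clearly and others rarely detecting it.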